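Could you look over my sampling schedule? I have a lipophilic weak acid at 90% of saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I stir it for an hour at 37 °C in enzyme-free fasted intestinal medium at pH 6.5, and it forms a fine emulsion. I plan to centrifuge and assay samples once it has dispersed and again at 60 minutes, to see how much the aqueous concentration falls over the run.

Your schedule suits the question. Formulations like this can show a brief, deep drop just after lipase is added, when digestion sends drug into dense oil and precipitate before some returns. That calls for an extra sample about 5 minutes into digestion. Your medium contains no enzyme, so that cause is absent, and any precipitation after dilution should simply accumulate with time.

Take the two samples as planned, centrifuge them identically and assay the supernatants alongside an uncentrifuged aliquot. Express each as a percentage of the total, and report the difference as the loss over the hour.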